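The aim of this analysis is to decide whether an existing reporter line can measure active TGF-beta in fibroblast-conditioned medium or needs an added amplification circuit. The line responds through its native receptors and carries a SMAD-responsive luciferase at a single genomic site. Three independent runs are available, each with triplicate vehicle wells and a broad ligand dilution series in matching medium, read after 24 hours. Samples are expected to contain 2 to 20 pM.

We will fit the existing curves directly and base the decision on them. Each run will be fitted to Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), with c denoting concentration and h the Hill slope. We will confirm both plateaus and summarize log EC50 across runs.

Had the receptor and reporter been transiently co-transfected, we would first have made a stable receptor pool, because that format can substantially understate sensitivity, probably through unequal plasmid uptake. This line uses native receptors and a genomic reporter, so that source of distortion is absent and no rebuilding is needed.

The line will be accepted if responses from 2 to 20 pM are graded and exceed the vehicle mean plus three standard deviations in each run. EC50 alone will not determine acceptance. If the upper concentrations saturate the response, samples will be diluted. If the lower ones go undetected, we will treat the shortfall as real and consider amplification. Before routine use, we will confirm receptor dependence with an inhibitor, performance in conditioned medium and consistency across passages.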